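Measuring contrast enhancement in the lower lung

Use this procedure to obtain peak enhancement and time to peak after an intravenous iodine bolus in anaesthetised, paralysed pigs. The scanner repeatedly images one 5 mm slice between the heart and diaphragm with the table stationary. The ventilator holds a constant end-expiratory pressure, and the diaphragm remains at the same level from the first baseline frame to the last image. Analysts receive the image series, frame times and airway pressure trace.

1. Subtract the pre-contrast baseline from each frame directly, with no respiratory displacement term. Such a term matters when a fixed slice is compared across phases of a breath. In pigs, lung at this level grows denser towards the hila by around 3 HU/mm, so inspiration moves denser tissue into the image and makes the observed density fall conservative. In this procedure the diaphragm stays put. The bias equals gradient multiplied by caudal displacement, and with no displacement it is zero however steep the gradient is.

2. Review the images and pressure trace as routine quality control. Flag frames with heavy streaking from the bolus, because streaks can create a false peak.

3. Outline the lung on a baseline image, leaving out large vessels and bronchi. Even a small piece of an opacified vessel can raise the regional mean substantially.

4. Copy that outline to all the subtracted frames. The same tissue occupies the plane throughout, so one outline serves, and redrawing it would add variation.

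5. Plot mean enhancement against the recorded frame times. Confirm that the curve lies near zero before contrast arrives, since a baseline that includes early enhancement will reduce the apparent peak. Average several early frames for the baseline to limit noise.

6. Read off the maximum and its time from the start of injection. Use the same time origin for every animal so that the values can be compared.

7. Report both values with the holding pressure, because lung inflation affects density and blood flow. There is no reason to describe them as underestimates caused by breathing.

8. Reassess if the protocol is ever changed to scan during ventilation. The gradient has not been found consistently across laboratories, so measure it in three simultaneously acquired adjacent slices before assuming its size or sign. The present protocol needs no such extra acquisition.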